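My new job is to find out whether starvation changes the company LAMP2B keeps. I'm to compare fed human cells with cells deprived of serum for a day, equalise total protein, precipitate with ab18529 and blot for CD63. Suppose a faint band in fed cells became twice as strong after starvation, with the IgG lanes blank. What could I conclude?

People will ask about starved cultures yielding less material, but the inputs are equalised.

The harder matter is that I'd be attributing a change to one member of a family without seeing which members I had caught. With mixed capture, a signal can rise just because an unintended member becomes more abundant or binds more partner.

That member would be LAMP2A, which associates with CD63 and comes down substantially with ab18529, probably by cross-reaction. A response belonging wholly to LAMP2A could look like recruitment to LAMP2B. I could say only that more CD63 came down with this antibody.

To go further, I'll blot both eluates with anti-LAMP2A ab18528, keeping the bands unsaturated. CD63 rising in step with LAMP2A would be a rough warning. If LAMP2A is present, I'll repeat both conditions in exon 9A knockout cells, checking the inputs for LAMP2B and CD63. I'll credit LAMP2B only if the increase persists there and the band needs LAMP2B.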